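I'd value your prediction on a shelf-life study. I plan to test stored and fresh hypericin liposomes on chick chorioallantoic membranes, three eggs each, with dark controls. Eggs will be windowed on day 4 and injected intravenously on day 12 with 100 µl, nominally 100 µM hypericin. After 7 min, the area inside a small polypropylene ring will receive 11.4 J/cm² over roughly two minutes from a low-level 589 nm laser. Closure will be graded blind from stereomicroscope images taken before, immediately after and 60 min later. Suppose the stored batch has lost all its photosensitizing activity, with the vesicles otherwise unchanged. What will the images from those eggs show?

With no active photosensitizer, there is essentially no singlet oxygen to injure the endothelium, so any closure would have to come from the light or the injection. Haemoglobin does absorb at 589 nm, so could the laser close vessels by itself? Your 11.4 J/cm² over about 120 seconds is roughly 95 mW/cm². Vascular lasers coagulate with comparable doses, but they deliver them in milliseconds, before the heat can escape. Over two minutes, heat spreads into the egg and is carried off by blood, so I'd estimate a few degrees of warming at most, far short of coagulation.

The 100 µl is roughly 5% of a day-12 embryo's blood volume, which is normally tolerated. Ordinary lipid vesicles barely absorb yellow light and, being otherwise unchanged, have no reason to start plugging vessels.

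I'd therefore expect the stored-batch eggs to look like their dark controls. Immediately after irradiation and at 60 minutes, the capillaries and larger vessels inside the ring will remain open and blood-filled, essentially as in the starting images.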